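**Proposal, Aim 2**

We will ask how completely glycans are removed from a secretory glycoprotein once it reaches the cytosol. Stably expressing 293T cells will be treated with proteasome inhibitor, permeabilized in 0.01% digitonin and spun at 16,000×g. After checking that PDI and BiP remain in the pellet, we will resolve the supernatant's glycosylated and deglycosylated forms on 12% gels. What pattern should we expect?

**Review**

This aim infers the properties of one pool from everything recovered with it. Fellow travellers then lend that pool their own characteristics. Loose pigment that copurifies with a photosystem, for example, is read as part of the complex until a further gradient removes it.

Here, transport vesicles can contribute protein that has never met the cytosolic deglycosylating enzyme. I expect the glycosylated share to err high, by an amount we cannot predict, and you might wrongly conclude that glycan removal is slow.

These vesicles persist after a 16,000×g spin however clean the PDI and BiP blots are, so each band is only an upper bound on that form's free, extracted amount. Add 30 minutes at 100,000×g and show that the vesicle marker ERGIC-53 is cleared. Treat both supernatants with trypsin, with and without Triton X-100. Call the glycosylated form free in the cytosol only if it stays soluble and is digested without detergent.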